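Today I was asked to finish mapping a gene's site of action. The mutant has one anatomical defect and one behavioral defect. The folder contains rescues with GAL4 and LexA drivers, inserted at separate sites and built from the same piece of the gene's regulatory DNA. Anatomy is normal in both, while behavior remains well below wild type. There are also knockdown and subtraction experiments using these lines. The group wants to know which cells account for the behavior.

My first impulse is to look outside the labeled cells. But that assumes the drivers are harmless. An enhancer fragment from the gene itself can disturb a behavior even in normal animals, hiding rescue and exaggerating knockdown. Both lines carry the same piece, so I cannot count them as independent confirmation.

First comes the test that matters most. I will examine each driver without an effector, with normal gene function and the rescue copy number, beside background-matched animals lacking it. I must score behavior separately, since good anatomy tells me little about it.

Second, I will compare constructs. If both produce the defect alone, their shared fragment is my suspect. A different enhancer in the same vector and site will help exclude the vector.

Third, I will plot rescued mutants beside driver-only animals as well as wild type. If the driver already performs badly, weak rescue cannot tell me where the gene acts.

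Fourth, I need a preferably sparse driver from an unrelated locus that covers the candidate cells. I will verify overlap with an endogenous reporter or intersectional label and check that it does no harm alone.

Fifth, I will redo rescue and knockdown with the same effectors and no suspect fragment anywhere in the genotype. Complete rescue plus a knockdown that reproduces the defect would support action in the new driver's cells. Before crediting the shared cells, I will check which ones express the gene.

Sixth, I will revisit every subtraction and intersection. Any containing an interfering fragment can serve only for anatomy and unaffected phenotypes.

If the drivers alone behave normally, coverage, timing, dose, isoform and background move up my list. Evidence for this artifact is limited to one fragment and one behavior. Soaking up transcription factors is an untested explanation, and I should not assume simple lowering of native expression, because the defect can persist despite a supplied transgene.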